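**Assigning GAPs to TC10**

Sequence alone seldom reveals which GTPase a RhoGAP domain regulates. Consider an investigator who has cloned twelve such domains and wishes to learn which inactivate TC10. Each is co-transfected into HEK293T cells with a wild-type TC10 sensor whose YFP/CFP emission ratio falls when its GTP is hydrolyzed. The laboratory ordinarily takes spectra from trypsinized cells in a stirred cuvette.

For this purpose, the cells must stay on their growth surface. The overexpressed sensor is close to fully active in a monolayer but reaches baseline after trypsinization, which conceals any further inactivation. Use a bottom-reading plate reader, include active and inactive mutant sensors, and confirm that the sensor-only ratio R gives (R − R_inactive)/(R_active − R_inactive) near one. GEF screens need the opposite starting point and should use detached cells. Because this behavior may not extend to other sensors or lines, examine each new pairing both attached and suspended.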